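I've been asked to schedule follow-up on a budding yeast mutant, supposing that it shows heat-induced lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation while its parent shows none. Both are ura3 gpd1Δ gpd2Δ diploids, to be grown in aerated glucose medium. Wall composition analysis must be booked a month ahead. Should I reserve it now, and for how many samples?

All three traits flow from wall stress, so one alternative explanation could undermine the lot. It's like classifying bacteria with several tree methods that all inherit the same bad sequence alignment. For these traits, the known alternative is accumulated glycerol, which drives up turgor and makes a fortified wall seem weak.

But that requires glycerol production, and these strains lack both GPD1 and GPD2. The traits would be appearing with that route already shut, so a wall defect is the sensible working hypothesis.

I'll reserve the slot now for six samples: three independent cultures each of mutant and parent. I'll harvest them at matched density and compare glucan, mannan and chitin in the ordinary way.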